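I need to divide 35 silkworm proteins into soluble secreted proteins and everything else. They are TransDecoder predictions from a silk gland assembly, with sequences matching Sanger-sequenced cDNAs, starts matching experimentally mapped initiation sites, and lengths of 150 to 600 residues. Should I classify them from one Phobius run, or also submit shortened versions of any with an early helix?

Misassembly would be most people's concern, but your Sanger sequences dispose of it.

The reason to consider shortening is that a prediction tied to position is only as good as the point from which position is counted. TransDecoder sometimes puts that point ahead of the true start, and Phobius then mistakes the recessed signal peptide for a transmembrane helix. Cutting to the nearest methionine upstream of the helix and rerunning can expose the error.

All of this presupposes a doubtful start, and yours agree with experiment. The residues ahead of any helix really are translated, and removing them could disguise a true membrane anchor as a signal peptide. Use the single run, and take the proteins with a signal peptide and no helix as your soluble set.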